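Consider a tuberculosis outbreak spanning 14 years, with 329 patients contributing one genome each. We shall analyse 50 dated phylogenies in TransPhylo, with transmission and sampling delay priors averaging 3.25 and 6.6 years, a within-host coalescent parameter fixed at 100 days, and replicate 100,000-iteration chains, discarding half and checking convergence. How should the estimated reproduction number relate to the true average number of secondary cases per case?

TransPhylo infers the reproduction number from the branching and timing of the phylogeny, together with the transmission and sampling delays. It allows for unsampled cases and, given the date observation ended, for transmissions not yet observed. Here 329 genomes spanning roughly four mean generations provide substantial information. Using 50 trees carries phylogenetic uncertainty into the result, and replicate chains check that the posterior has been adequately explored.

We might wonder whether fixing the within-host parameter at 100 days biases the estimate. This parameter sets the typical time for two lineages within a patient to coalesce, and hence how far a branch point precedes the corresponding transmission. One hundred days is about 0.27 years, roughly 8% of the mean generation time and 4% of the mean sampling delay. Even a twofold or threefold error would move inferred events by months in a process measured in years. That could change who is judged to have infected whom among closely related cases, but reassigning infectors mostly redistributes secondary cases and does little to their mean.

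With converged chains and delay distributions that reasonably describe the outbreak, the estimated reproduction number should lie close to the true average number of secondary cases per case over a full infectious course, with the credible interval expressing the remaining uncertainty.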